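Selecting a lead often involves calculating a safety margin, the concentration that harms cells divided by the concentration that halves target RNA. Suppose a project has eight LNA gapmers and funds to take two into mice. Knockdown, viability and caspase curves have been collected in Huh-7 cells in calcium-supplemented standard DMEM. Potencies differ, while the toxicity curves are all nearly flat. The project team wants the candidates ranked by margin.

A margin is only as reliable as its toxicity measurement. Substituting the highest tested dose for the harmful concentration would simply rank these compounds by potency and could promote a hepatotoxic one. Hepatoma cells supplied with glucose draw heavily on glycolysis, which shields them from the mitochondrial injury thought to contribute to gapmer toxicity. Successful knockdown does not exclude this. Toxicity should be remeasured with galactose replacing glucose entirely, so that the cells must respire.

Prepare each 50 mL from 43.55 mL glucose-free DMEM, 5 mL FBS (10%), 0.5 mL of 1 M galactose (10 mM) and 0.45 mL of 1 M CaCl₂ (9 mM added). The last 1% is reserved for oligo. The base conventionally contains 4 mM glutamine and 1 mM pyruvate. Low-glucose DMEM is no substitute. Make an otherwise identical glucose medium for comparison.

Apply concentration series reaching 2–3 µM, with established hepatotoxic and tolerated oligos as controls. Try exposures of two to five days and adopt those that distinguish the controls best. Injury tends to appear at about 48 hours, with cell loss by 72. Because the sugar itself affects growth, calculate each response as (treated signal − background) / (oligo-free signal − background), matching both sugar and calcium.

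Reject runs in which untreated galactose cultures deteriorate or the controls overlap. Otherwise, set a threshold from the controls and divide the concentration at which each candidate crosses it in galactose by its knockdown potency in that medium. Candidates that never cross receive only a lower bound. Examine positives with propidium iodide for death and JC-1 for mitochondrial depolarization.

The ranking remains provisional. Experience with gapmers in galactose is scant, and no general factor converts glucose results into galactose results, so check the margins against compounds with known animal outcomes. Human cells may also miss mouse-specific RNA off-targets and immune-mediated injury.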